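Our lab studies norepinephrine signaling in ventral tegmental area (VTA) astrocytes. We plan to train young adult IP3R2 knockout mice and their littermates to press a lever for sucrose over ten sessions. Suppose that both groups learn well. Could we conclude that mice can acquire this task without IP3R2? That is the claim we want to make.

Best answer: An unchanged outcome after a deletion often misleads, because a backup may preserve the process supposedly removed. VTA astrocytes without IP3R2 can still answer norepinephrine in slices, with a sustained rise around a third as high as wild-type oscillations. Labs disagree even about wild types, so anyone claiming that these cells were silenced should check both genotypes in their own preparation.

That error requires a step from the missing gene to missing calcium signals, and your claim never takes it. Whether the astrocytes are quiet or active, the mice would have learned without IP3R2. Run the training as planned and, if they learn, report the conclusion as you have worded it.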